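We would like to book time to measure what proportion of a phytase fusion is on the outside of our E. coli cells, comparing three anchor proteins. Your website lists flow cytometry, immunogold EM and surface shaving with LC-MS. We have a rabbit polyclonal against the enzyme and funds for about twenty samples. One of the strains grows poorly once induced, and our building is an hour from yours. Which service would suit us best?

Flow cytometry would suit you best, as it compares surface staining per cell and shows how many cells display. It cannot give the proportion of fusion outside by itself, so pair it with a Western of protease-treated and untreated cells in your lab. Probe the same samples for a soluble periplasmic protein such as SurA, since OmpA can survive in leaky cells. Count only fusion loss clearly exceeding SurA loss, as a rough estimate. Immunogold is better for location, and shaving for identifying exposed regions.

Book three cultures per anchor, three empty-vector and three non-displayed phytase controls, leaving five samples for staining controls and titration. Preadsorb the antiserum against host cells.

Induce the poor grower gently at 20 to 25 °C, and include a viability dye, because leaky cells can overstate display. Bring everything unfixed on ice for same-day staining. If that is impractical, stain first, using a fixable viability dye, then fix in 2% formaldehyde.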